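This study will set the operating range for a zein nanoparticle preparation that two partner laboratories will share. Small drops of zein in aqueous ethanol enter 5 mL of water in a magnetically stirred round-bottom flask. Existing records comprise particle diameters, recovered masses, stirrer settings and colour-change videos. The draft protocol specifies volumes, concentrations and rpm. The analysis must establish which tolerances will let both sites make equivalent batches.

**Rationale.** Feed height and stirring speed will be joint primary factors. A fall of a few centimetres can shorten mixing roughly five- to eightfold, against three- to fivefold for doubled speed. Sites obeying the same rpm tolerance could therefore mix very differently. Because weak stirring can abolish the benefit, height will be evaluated separately at each speed. Records lacking height will not be used to set tolerances.

**Design.** We will cross heights of 0, 1.75 and 3.5 cm with 200, 400 and 800 rpm. The outlet will be clamped and its height measured from the liquid surface. Flask, bar, fill and drop volume will remain fixed.

**Recording.** The flask will be backlit in a flat-sided water bath to limit reflections. It will contain acidified methyl red and thymol blue and receive one drop carrying equivalent base. Each combination will be filmed at least four times at 240 frames per second.

**Calculation.** For every frame, we will compute s, the standard deviation of normalised green intensity within a fixed region. Its average over the last ten frames will define the fully mixed value. Mixing time will run from drop entry until s has completed 95% of its approach to that value. Differences comparable to replicate scatter will remain unranked.

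**Product.** Zein batches made across the grid will be assessed for size, polydispersity and yield, since faster mixing may cost recovery. In case the protein is shear-sensitive, needle wall shear rate, 32Q/(πd³), will be held constant, where Q is flow rate and d is bore diameter.

**Decision.** The protocol will specify paired height and speed ranges that give acceptable product at both sites.

**Limits.** The expected ratios derive from one geometry and a surrogate liquid. Each site will measure its own, repeating the work for different vessels, solvents, greater heights, sustained feeding or jets.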